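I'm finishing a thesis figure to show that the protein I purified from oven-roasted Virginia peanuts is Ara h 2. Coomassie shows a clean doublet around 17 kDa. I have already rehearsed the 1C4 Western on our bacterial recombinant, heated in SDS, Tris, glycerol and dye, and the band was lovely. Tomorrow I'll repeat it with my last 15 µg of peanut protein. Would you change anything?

Your buffer has no reductant, and you have only tried it on recombinant protein. 1C4 detects that form regardless, but roasted-peanut Ara h 2 can stay entirely blank unless reduced, so the rehearsal does not validate tomorrow's conditions.

Add DTT to a final 75 mM, despite the disulfide-rich fold, and heat at 95 °C for 10 minutes. Run 2 µg, with another 2 µg unreduced in a distant lane to check the effect in your preparation. An antibody-stained doublet at 16–18 kDa in the reduced lane supports identity, whatever the other shows.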